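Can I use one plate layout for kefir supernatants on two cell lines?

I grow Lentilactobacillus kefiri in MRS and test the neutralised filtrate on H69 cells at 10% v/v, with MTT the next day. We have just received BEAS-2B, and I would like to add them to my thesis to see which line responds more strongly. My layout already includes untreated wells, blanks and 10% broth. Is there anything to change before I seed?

Best answer: Change the dose. MRS alone can halve BEAS-2B's signal at roughly 3% in 24 hours, versus roughly 30% for H69. Your broth control would be too damaged to correct anything.

Test filtrate and sterile, pH-matched MRS on both lines in twofold steps from 4% to 0.0625%. Keep only doses where broth leaves both lines at about 90% of the untreated signal or better, after blank subtraction. That may mean well below 1%. Compare filtrate-to-broth ratios there. Evidence for these tolerances is limited, so trust your own titration.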